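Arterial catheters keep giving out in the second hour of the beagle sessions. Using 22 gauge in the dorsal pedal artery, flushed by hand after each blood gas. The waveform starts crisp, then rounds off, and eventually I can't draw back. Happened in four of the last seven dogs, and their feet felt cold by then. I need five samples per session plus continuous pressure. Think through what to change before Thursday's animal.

My best bet is clot forming at the tip between hand flushes, encouraged by slow flow through a cold, constricted artery. For Thursday I'll add a continuous flush and keep the foot warm.

I'll use saline with heparin at 1 to 2 U/mL, pressurized to 300 mmHg through a flush device delivering about 3 mL/h, with all air purged. After each gas I'll clear the line and stopcock gently with 1 to 2 mL. Forced air warming starts at premedication, with the hind feet covered and core temperature above 37°C. The 22 gauge can stay, with the hock splinted and the tape loose enough not to constrict.

At the first rounding, I'll check bag pressure, bubbles and cuff pressure, then straighten the leg. Immediate recovery means a kink or the tip against the wall. Recovery after aspirating a small clot confirms thrombosis, while improvement with warming suggests spasm. Two cold feet point to hypothermia, low flow or dexmedetomidine if used, whereas one cold foot means checking the tape and removing the catheter if perfusion stays poor. I won't force a blocked line.

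I'll clip the other foot and ventral tail beforehand as backups. If this dog's line also fails, I'll move to a 20 gauge femoral catheter, protocol permitting, with at least ten minutes of compression after removal.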